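Two separate peaks emerge from a sizing column when trimers of the scaffold protein gephyrin are mixed with collybistin in plain buffer. The proteins are nevertheless partners. Brain lipids allow a stable complex to form, probably by favouring a gephyrin self-contact.

Preparation also affects nanobodies, which are small antibody fragments. Some bind a purified receptor without added drug, but require a drug on cells, possibly reflecting drug carry-over or a different shape in detergent. In each case, binding changes with the setting.

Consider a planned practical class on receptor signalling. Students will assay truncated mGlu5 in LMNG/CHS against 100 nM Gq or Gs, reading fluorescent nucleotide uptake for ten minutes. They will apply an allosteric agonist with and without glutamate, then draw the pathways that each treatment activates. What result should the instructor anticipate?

The exercise infers natural partnerships from isolated components, which may lack the support needed to interact. As with nanobodies, a ligand's apparent role may depend on the preparation. As with gephyrin, the ingredient to restore is lipid. On the limited evidence for mGlu5, expect both responses with the agonist alone and only Gq once glutamate is added. Students would wrongly erase the Gs arrow.

Detergent can suppress one coupling under one ligand condition despite otherwise normal activity. The class should therefore repeat the panel in 12% bicelles of DMPC:CHAPSO at 2.8:1, using no ligand, each separately and both. Gs activation should return with the pair, in which case students should attribute its disappearance to the assay environment and make no claim of ligand-directed selectivity.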